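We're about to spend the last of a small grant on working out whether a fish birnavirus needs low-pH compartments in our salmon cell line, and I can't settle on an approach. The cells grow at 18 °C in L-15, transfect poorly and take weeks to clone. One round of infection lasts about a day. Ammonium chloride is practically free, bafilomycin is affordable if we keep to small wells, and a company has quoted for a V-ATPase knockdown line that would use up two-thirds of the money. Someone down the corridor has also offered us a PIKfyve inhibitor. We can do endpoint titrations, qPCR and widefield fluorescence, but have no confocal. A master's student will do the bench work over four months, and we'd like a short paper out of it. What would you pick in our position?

I'd use ammonium chloride and bafilomycin together and skip the knockdown line. Two drugs that raise pH differently make a credible case, whereas the line could take your whole four months and arrive sick or barely depleted.

Spend the first month getting a single-round growth curve and finding tolerated doses, trying 5 to 30 mM ammonium chloride and 5 to 100 nM bafilomycin at 18 °C. Confirm neutralisation with acridine orange or LysoTracker, for which widefield is fine. Keep the drugs present while imaging, and hold the L-15 at about pH 7.4, since acidic medium weakens ammonium chloride.

Next, run single-round infections at about 3 to 5 infectious units per cell. Bind virus in the cold, wash, and add drug from an hour before binding or at 0, 2, 4 and 8 hours after warming. Add further starts every 3 hours or so through the rise in RNA and titre. Drug present throughout can miss a later sensitive step, and only timed additions will tell you whether that applies to your virus. Measure RNA by qPCR at around 12 hours and both RNA and titres at 24, with a post-wash baseline and matched viability wells. Inhibition that disappears once the virus is inside points to entry. Include a known acid-dependent virus such as IHNV or VHSV if you're permitted one, as it makes a negative result across all start times publishable.

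Dose responses, pH validation and timing, each repeated three times, should make a short paper. Accept the PIKfyve inhibitor but leave it until last, since it tests endosomal trafficking rather than acidity. Any spare money is best spent on an antibody for counting infected cells.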